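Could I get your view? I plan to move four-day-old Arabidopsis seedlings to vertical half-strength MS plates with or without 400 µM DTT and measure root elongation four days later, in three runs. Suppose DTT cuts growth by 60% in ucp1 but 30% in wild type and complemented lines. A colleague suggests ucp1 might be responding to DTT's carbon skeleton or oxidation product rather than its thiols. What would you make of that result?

What catches my eye is the dose. At 400 µM, DTT supplies a substantial amount of a strong, membrane-permeant reductant, but very little of anything else. Its skeleton is essentially threitol, a small sugar alcohol, and that concentration is negligible osmotically beside the tens of millimolar of salts in half-strength MS. It is also a trivial carbon supply.

Some DTT will certainly oxidise over four days, although the usual medium pH of about 5.7 slows that down. The product is a stable cyclic disulfide that is a very poor oxidant and far less reactive than its parent. Its accumulation should mainly weaken the treatment, and it would do so for every genotype on the same batch of plates.

For my suggestion to hold, one of these rather unreactive compounds would have to inhibit roots strongly at submillimolar levels, and do so more when UCP1 is missing. I have no mechanism to offer for that, whereas the thiols readily disturb disulfide formation and cellular redox balance at this dose. So I don't think my alternative holds up.

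If 60% against 30% is consistent across your three runs, with each line compared with its own untreated control, I would conclude that ucp1 is hypersensitive to thiol reductive stress. The return to 30% in the complemented lines ties that sensitivity to loss of UCP1, meaning that the protein helps roots keep growing under DTT.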